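Read hastily, a steady synaptic response after a drug means that the drug did nothing. But at certain rat cortical synapses, recording from the sending neuron gradually strengthens transmission, possibly by washing out something that restrains it. That rise can hide real inhibition.

My other reading concerned a bacterial sensor that consumes the heme it detects. Wild-type cells carrying it grow normally, yet a mutant with extra heme can become the poorer strain once both have the construct. Each tool helps to produce its own reading.

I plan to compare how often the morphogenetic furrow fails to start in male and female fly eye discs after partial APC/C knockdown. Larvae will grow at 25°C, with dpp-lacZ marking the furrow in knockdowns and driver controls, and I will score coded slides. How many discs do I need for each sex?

That depends on a failure rate, and mine would come entirely from tissue that develops with a detector inside it. Anything the detector does gets counted as biology. The reporter is my recording pipette, and the knockdown is my heme mutant, liable to respond differently from its control.

The direction is a fact about flies: dpp-lacZ can leave controls normal while turning this knockdown's slow furrow into an absent one. More discs would only sharpen an inflated estimate.

So I'll first raise driver-only and knockdown siblings, each with and without the reporter, at 25°C, and score Elav-stained photoreceptors and furrow shape. Posterior medial photoreceptors will count as initiation. I'll calculate sample size from the reporter-free rate, and keep dpp-lacZ only if the knockdown is equally severe either way and has room to worsen.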